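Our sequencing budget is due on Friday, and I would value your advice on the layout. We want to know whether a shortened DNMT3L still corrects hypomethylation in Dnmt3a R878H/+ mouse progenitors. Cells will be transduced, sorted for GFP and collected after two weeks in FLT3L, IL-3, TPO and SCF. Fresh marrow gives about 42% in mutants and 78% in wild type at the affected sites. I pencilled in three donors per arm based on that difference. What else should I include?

The biggest change is to budget for a smaller difference. R878H suppresses DNMT3A without abolishing it, and these progenitors win back part of their methylation during expansion with no added cofactor. Using 42% as the baseline would both credit that gain to your construct and leave you short of donors.

1. Lock the region list using fresh mutant against fresh wild-type marrow, and use it for every cultured sample.
2. Run an empty-vector pilot for the entire two weeks, including the sort. Its fractional correction is f = (pilot − 42)/36.
3. Since that won't be ready by Friday, use f = 0.25 to 0.5 as a placeholder and label it an assumption. The expected control, C = 42 + 36f, is then 51–60%.
4. Power against 60%. Full-length DNMT3L should bring these cells to about the wild-type level, so 18 points is the most you should count on. If a weaker effect from the shortened protein would interest you, enter that instead.
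5. Recalculate donor numbers. For unchanged variance, they grow by roughly 1/(1 − f)². If three were adequate for 36 points, cost about twelve per arm for now, and refine that with the pilot's mean and spread.
6. Grow empty vector, shortened DNMT3L, full-length DNMT3L and a wild-type DNMT3A positive control side by side, and collect them together.
7. Express each construct's contribution as (treated − C)/(78 − C), replacing the forecast C with the value you actually measure.
8. Add Dnmt3a-null cells with and without your construct. Both should stay low, because DNMT3L needs DNMT3A. If the null control climbs, inspect read coverage across the deleted exons for cells that escaped deletion.

The likely cause of the rise is that cytokine culture maintains abundant DNMT3A, but this is inferred, and the observations come from few replicates in one system. Repeat the pilot if you change the medium or timing, or move to transplants.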